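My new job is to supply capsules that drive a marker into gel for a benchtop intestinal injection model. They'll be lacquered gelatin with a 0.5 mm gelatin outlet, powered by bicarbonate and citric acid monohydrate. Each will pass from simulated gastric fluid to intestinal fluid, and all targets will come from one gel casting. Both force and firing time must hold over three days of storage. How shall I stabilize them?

Variation between gels is the obvious concern, but a single casting largely removes it. I'm more bothered that the component setting the release pressure has to wait in liquid until it fires. Where strength drains away during such a wait, making the power source less reactive buys shelf life at the expense of force.

Dry assembly air alone would preserve pressure, but firing would slow with storage. Steady timing calls for drying the acid too. That removes water which helps the reaction along, so the outlet soaks longer and probably softens further. I'd expect to lose about 60% of the burst pressure, and could end up with beautifully consistent capsules that never penetrate the gel.

Since I must dry the acid, I must also protect the outlet while pressure builds. I'll vacuum-dry it at 55 °C for three nights, assemble and pouch in foil at 15–19% relative humidity, and store at room temperature without desiccant. Beside the powder, I'll replace the lacquer with a more water-permeable polyurethane. That only helps together with an enteric covering, so body and outlet get three dips in a 7% ethanol solution of a polymer dissolving above pH 5.5. I'll allow 30 minutes in gastric fluid before transfer, since shells can rupture after about an hour there. Then I'll check lag and absolute pressure in five fresh and five stored capsules.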